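Seeing a phosphate in the groove of the protein 14-3-3, I would have assumed that the peptide fused to it had bound as designed. Yet a blurry crystal map can be showing the connecting linker lying backwards, probably because the kinase meant to phosphorylate the peptide also modified the linker.

Similarly, marine compounds called pyrroloiminoquinones can shed a methyl radical in a mass spectrometer without possessing a methyl group, probably because collisions rearrange their rings. In both cases, the method seems to manufacture just what the observer is ready to believe.

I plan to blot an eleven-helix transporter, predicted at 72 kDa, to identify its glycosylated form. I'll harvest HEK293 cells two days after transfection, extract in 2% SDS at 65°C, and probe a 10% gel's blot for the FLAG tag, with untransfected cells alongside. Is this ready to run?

I too am trusting a forceful step to do only one job, when it could also create a convincing new species. Hot SDS is my kinase or collision, and the hydrophobic helices are my unintended target, although here the change is aggregation.

The reading couldn't have told me how that looks. Even at 65°C, most of a multipass protein can collect in one sharp aggregate band, only about 25% above the glycosylated monomer, which itself runs below prediction. I could call the aggregate glycosylated and the monomer degraded, and untransfected cells would lack both.

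So I need another preparation first. I'll extract pelleted membranes overnight at 4°C in 1% dodecyl maltoside with protease inhibitors, clarify, and leave the supernatant in reducing SDS buffer overnight at room temperature. Before labelling anything, I'll run both preparations together. Any upper band that gains at a lower one's expense in hot SDS is probably aggregate.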